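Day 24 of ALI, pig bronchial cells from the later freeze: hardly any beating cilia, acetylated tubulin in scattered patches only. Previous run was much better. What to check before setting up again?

My best bet is that the later freeze has lost differentiation capacity through extra time in culture, especially if the good run used an earlier passage. Day 24 should be long enough to see plenty of cilia. Checks, in order:

1. Compare the vial histories. I need passage number, recovery after thaw and any overconfluence during expansion. Large, flat cells or slower growth would support exhaustion, though normal growth doesn't exclude it. The fix is an earlier vial, split at 70 to 80% confluence and seeded within two passages.

2. Check the medium, especially retinoic acid. It degrades readily, and deficiency gives squamous epithelium with few cilia. I'll use a fresh, light-protected aliquot at about 50 nM, or fresh supplements for commercial medium. I should also look for lot changes, excess EGF and expansion inhibitors left in after airlift, though Y-27632 can help pig monolayers stay intact.

3. Review the airlift. Apical leakage or low TEER would suggest an incomplete layer, and submersion suppresses ciliation. Next time I'll seed about 200,000 cells per cm², lift only once fully confluent and feed basally every two days.

4. Test for mycoplasma, since it can be confined to one freeze. A positive means discarding that stock.

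Before throwing these inserts out, I'll wash with warm PBS for ten minutes and look again at 37 °C, since mucus and cooling hide beating, although the sparse tubulin suggests a real shortage. I'll stain one for FOXJ1 and MUC5AC and section another. Widespread FOXJ1 would suggest delay, making it worth keeping the rest to day 35. Abundant MUC5AC would mean a secretory bias, while flat layers would point to exhausted cells or too little retinoic acid.

The deciding run is early versus later freeze in current versus fresh medium, three inserts each. If failure follows the freeze, I'll retire it and rebank from early stock. If fresh medium rescues it, I'll replace the supplements. If no good early vials remain, I'll isolate fresh cells and bank at P1. If I need long feeder-free expansion with Y-27632, I'll grow them at 2% oxygen and differentiate at ambient oxygen with the inhibitor still present. That helps late-passage layers stay attached, though I'd still expect fewer cilia than at early passage.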